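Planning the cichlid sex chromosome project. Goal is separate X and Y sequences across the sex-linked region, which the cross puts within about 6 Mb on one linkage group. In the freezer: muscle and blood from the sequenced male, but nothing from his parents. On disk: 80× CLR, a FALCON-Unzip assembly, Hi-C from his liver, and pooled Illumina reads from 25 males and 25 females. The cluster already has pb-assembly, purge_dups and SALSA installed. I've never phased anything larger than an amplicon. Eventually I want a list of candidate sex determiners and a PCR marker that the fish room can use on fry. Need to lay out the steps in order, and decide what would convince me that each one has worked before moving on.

I'll phase the existing assembly with Hi-C, then use the pools to identify Y and check the phasing independently. Without parents, trio binning is out.

First I'll polish with Arrow if needed, purge the primaries with purge_dups, and keep every haplotig. I want one main depth peak, BUSCO duplication of a few percent at most, and little change in combined Merqury completeness. That check needs about 40× Illumina from the male's blood, which I'll order now.

Next I'll map the pools and scan 10 to 50 kb windows for FST, male-specific SNPs and depth, and extract male-specific k-mers. The signal should fall within the cross interval, with Y alleles near 50% in males and absent in females. Contigs rich in those k-mers become my Y checklist.

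Then I'll run FALCON-Phase from pb-assembly, after restoring compatible haplotig names. It can drop unplaced haplotigs and unaligned ends, exactly where Y-specific sequence might sit, so I'll count male-specific k-mers before and after and rescue any losses. If ends are trimmed, I'll edit the placement script to report each placed haplotig from zero to its full length, rerun, and check the retained ends with spanning reads. After SALSA scaffolding and a second phasing round across scaffolds, I want marker order matching the cross, a clean contact map, and male-specific k-mers on one haplotype throughout. If blocks switch, I'll reassign them using the pools. If X and Y are collapsed, I'll phase SNPs with HapCUT2 using CLR and Hi-C, then assemble the partitioned reads. HiFi from the blood with hifiasm is the fallback, and my first choice if funds allow.

I'll annotate both pseudohaplotypes, but compare X and Y by aligning unzip-style haplotigs to the phased primary, since pseudohaplotypes copy primary sequence wherever a haplotig is lacking and can make Y-only sequence look shared. I'll rank Y-specific genes, duplications, and coding or promoter changes, watching for amh, amhr2 and gsdf. Each candidate needs raw read support, since CLR indels mimic frameshifts, and ideally expression in developing gonads.

For the marker, I'll flank a fixed 50 to 200 bp indel so the X band controls for failed PCR. It passes if it correctly calls about 48 adults of each sex from several families, then works on fry fin clips.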